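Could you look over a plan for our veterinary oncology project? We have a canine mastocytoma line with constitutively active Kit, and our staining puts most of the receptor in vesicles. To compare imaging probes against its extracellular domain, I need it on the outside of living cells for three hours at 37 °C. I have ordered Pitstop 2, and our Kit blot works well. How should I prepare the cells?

Clathrin blockade alone can divert active Kit into raft-dependent uptake and degradation within three hours, leaving your probes less to bind. Close both routes by adding 50 µM Pitstop 2 and 1 µg/mL filipin together for the whole incubation.

Results differ between laboratories and may not extend to dog cells, so first compare vehicle, each drug and the pair. Stain for Kit, and divide its mature band (about 160 kDa) by a loading control. Start testing probes once the pair gives plasma membrane staining with mature Kit near the vehicle level.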